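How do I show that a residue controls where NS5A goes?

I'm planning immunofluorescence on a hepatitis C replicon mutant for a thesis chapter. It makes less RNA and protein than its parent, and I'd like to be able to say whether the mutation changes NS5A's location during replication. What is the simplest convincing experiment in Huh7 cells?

The usual first move is to express mutant and parent from NS3-5B plasmids, taking replication out of the comparison. That is useful supporting evidence, but it can give the wrong answer about replicating cells. There are NS5A mutants that cluster from a plasmid and don't in a replicon. Outcomes also differ by lab, so check yours under replication whatever the plasmid shows.

The convincing experiment asks whether other, equally sick replicons look like yours. Get two if you can, with known RNA replication defects and mutations in a different region, since adjacent changes may behave alike. Run them beside your mutant and its parent. On imaging day, confirm by RNA measurement and Western blot that the controls are down as far as yours.

Photograph random cells and score them blind. Keep brightness separate from location, and compare cells with similar viral staining.

If a control moves as well, try another and add the plasmid comparison before claiming anything. If yours repeatedly moves and both controls stay put, write it up as mutation-specific mislocalization.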